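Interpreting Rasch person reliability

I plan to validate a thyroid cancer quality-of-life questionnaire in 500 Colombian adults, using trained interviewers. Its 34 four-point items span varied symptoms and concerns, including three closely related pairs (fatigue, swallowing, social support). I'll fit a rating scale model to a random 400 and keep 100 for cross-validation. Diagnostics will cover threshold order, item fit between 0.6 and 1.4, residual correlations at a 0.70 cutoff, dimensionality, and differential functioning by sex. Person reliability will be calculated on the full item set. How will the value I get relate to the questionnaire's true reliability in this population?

Your value should be a close estimate of the questionnaire's reliability in this population, provided the fit and dimensionality checks support a single score. The related pairs may push it slightly upward, probably by around 0.01.

Person reliability is the proportion of observed variance in person measures that remains after subtracting estimated error variance. That error calculation assumes responses are independent once quality of life is accounted for. Two fatigue items share something extra, so the model credits them with too much information, and a 0.70 residual correlation cutoff would miss moderate dependence of this kind.

However, only three pairs among 34 items are involved. As a rough calculation with equally informative items, residual correlations of 0.4 in each pair would increase error variance by 2 × 3 × 0.4 / 34, or about 7%. A reported reliability of 0.90 would then correspond to about 0.893, and 0.85 to about 0.84. Even correlations just below your cutoff would only take 0.90 to about 0.89. Differences this small would not change your judgement of the instrument.

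A random 400 respondents also gives good precision, with sampling uncertainty of roughly 0.01–0.02 at those reliability levels. The held-out 100 should give a similar but noisier figure. You can report the full-set value as the reliability of a single interviewer-administered assessment in these patients.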